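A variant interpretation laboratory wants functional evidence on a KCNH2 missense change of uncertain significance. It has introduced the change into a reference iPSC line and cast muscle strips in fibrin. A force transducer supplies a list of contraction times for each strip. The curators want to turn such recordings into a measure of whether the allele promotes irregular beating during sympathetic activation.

Contraction times t(i) give intervals I(i) = t(i+1) − t(i). Premature beats spread those intervals, so define D = SD(challenge intervals) − SD(baseline intervals), where SD is the standard deviation. Smooth acceleration also spreads them, which makes trace inspection necessary.

Now consider what produces D. It depends on both the muscle's sensitivity and the input its nerves deliver. KCNH2 can alter both, because variants can make sympathetic neurons hyperactive. Bath isoprenaline gives every genotype identical input, removing the neuronal difference. A harmful allele can then yield a negative D.

It follows that the input must come from neurons carrying the allele. Fuse sympathetic organoids to the strips for six weeks, then excite them with 30 µM nicotine. Since cholinergic neurons are also present, add 100 nM atropine beforehand. Since the response can fade, calculate D from the first 30 seconds.

Subtracting all-control D from all-variant D estimates the total effect. Subtracting it from D for control muscle with variant neurons estimates the neuronal effect, which propranolol need not abolish.

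Support comes from few variants in one genetic background, so validate the strips with known benign and pathogenic alleles and neuron-free controls.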